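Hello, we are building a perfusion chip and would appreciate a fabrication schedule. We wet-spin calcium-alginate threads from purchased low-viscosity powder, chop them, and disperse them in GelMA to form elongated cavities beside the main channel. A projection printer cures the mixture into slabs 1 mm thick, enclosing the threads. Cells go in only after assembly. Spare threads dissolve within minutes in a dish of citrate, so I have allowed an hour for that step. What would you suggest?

The biggest change I would make comes before spinning: cut the alginate to about 16 kDa. Enclosed threads behave like any buried template. They liquefy in citrate, but their chains must then cross cured GelMA, and purchased material of around 170 kDa can stay put for days.

1. Allow three days to stir the alginate at 80 °C, at 20 mg/mL in a covered vessel.
2. Dialyze it against water through a 3.5 kDa membrane and lyophilize. Keep the batch small, as drying 20 g takes 8–10 days.
3. Confirm that it still spins, because shorter chains make weaker threads.
4. Print pilot slabs with fluorescein-labeled threads, some degraded and some untreated, and image them.
5. Replace your one-hour wash with 48 hours in 55 mM sodium citrate in PBS at 37 °C. Rinse and reimage the cavities farthest from any surface.
6. If the degraded threads leave signal, prolong the wash and check their chain length by gel permeation chromatography.

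Please keep the pilot. Findings elsewhere are mixed, and guidance for small cast discs may not transfer to a printed network.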